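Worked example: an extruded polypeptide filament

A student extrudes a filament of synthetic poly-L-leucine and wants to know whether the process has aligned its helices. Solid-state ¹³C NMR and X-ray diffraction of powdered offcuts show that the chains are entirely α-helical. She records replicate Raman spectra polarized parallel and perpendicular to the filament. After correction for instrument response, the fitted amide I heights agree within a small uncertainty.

Matching amide I heights can mislead when a fiber contains both α- and 3₁-helices, as some silks may, because their opposite anisotropies cancel. Other helical bands must then settle the question. This filament contains only α-helices, so there is no second type to offset their signal, and the ordinary reading applies.

Calculate P = (I∥ − I⊥)/(I∥ + I⊥) from amide I. Perfectly axial α-helices would give about +0.7, whereas these heights give approximately zero. The student should report no detectable axial alignment, consistent with randomly oriented helices.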